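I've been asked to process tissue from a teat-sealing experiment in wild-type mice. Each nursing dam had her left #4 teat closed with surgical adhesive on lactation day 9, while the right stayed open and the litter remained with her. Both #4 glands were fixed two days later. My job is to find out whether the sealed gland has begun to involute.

Do I need thoracic tissue too? I would if I were explaining poor litter growth, because #3 can regress while #4 shows normal markers in the same mother. But this question concerns one deliberately sealed gland, and I already have it and its matched control.

I'll go ahead with the #4 blocks, scoring alveolar structure, pSTAT3, pSTAT5 and cleaved caspase-3, and comparing sealed with open within each dam. Rising pSTAT3 and cell death with falling pSTAT5 would support onset, even if trapped milk still distends the alveoli. My conclusion will cover the sealed gland.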